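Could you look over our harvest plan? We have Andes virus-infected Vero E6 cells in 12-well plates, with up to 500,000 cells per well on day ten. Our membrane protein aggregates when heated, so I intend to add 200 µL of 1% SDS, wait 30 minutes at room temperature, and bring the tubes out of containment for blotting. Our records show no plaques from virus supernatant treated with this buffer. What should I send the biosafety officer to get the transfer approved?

Keep those tubes inside, because you should expect this treatment to leave infectious virus. SDS inactivates free hantavirus quickly, yet infected monolayers can remain infectious after 30 minutes in it without heat. Your supernatant records therefore cannot support the transfer. Viscous lysate might shield the virus, or there might be too little detergent per cell, but the cause is unknown.

Your officer needs evidence from infected cells, which I would obtain this way.

1. Try 0.5% NP-40 for 30 minutes at room temperature. Although milder, it can leave no detectable virus in these monolayers. Do not substitute Triton X-100 or urea, since both can fail.
2. Treat at least three Andes-infected wells with the complete buffer, including inhibitors. Use the most cells and least liquid you will ever allow, currently 500,000 cells in 200 µL.
3. Remove the detergent by two rounds of dilution and 100-kDa ultrafiltration, keeping the retained material.
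4. Process saline-treated infected cells identically. They must yield virus, or your handling could be losing survivors.
5. Process an uninfected lysate too, then spike it with a little virus. This must also grow, because retained micelles could otherwise produce a false negative.
6. Culture each preparation on fresh cells for at least 7–9 days, preferably with further passages.
7. Test the supernatants by immunostained plaque assay. Hantaviruses do little visible damage, so healthy-looking cells prove nothing.
8. Reject the treatment if any treated replicate is positive. Report only pass or fail, since survivors multiply and their final titre cannot tell you the fraction killed.

Submit those results with the controls, recipe, contact time and cell limit. Support for NP-40 comes from one laboratory and one cell line and is limited by assay sensitivity, so wait for your own passing result and approval before moving anything.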